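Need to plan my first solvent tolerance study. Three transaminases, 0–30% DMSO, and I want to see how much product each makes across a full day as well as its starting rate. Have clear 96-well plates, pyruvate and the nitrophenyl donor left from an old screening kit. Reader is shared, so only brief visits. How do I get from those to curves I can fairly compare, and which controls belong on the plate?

Assuming your donor is 2-(4-nitrophenyl)ethylamine, seal the plate with clear adhesive PCR film and shake it upside down. The red precipitate, only semiquantitative in suspension, collects on the adhesive as a transparent, measurable layer.

Try 0, 5, 10, 20 and 30% DMSO in triplicate 200 µL reactions, with 10 mM each of donor and fresh pyruvate and 0.1 mM PLP in 50 mM HEPES, pH 7.5, at 30 °C and 600 rpm. First run an enzyme dilution series to check the old donor and find a loading that stays linear for 30 minutes. The readout is quantitative to 1 mM product, so full-day curves may need less enzyme.

At 0, 10, 20 and 30 minutes, then 1, 2, 4, 8 and 24 hours, read upright through the film at 440 nm, averaging nine positions per well, and invert again. Never replace the film, which holds your signal.

At every DMSO level, include no-enzyme and no-pyruvate controls and standards of 0.1 to 1 mM pyruvate reacted to completion. Add empty-vector lysate if your enzymes are crude. Repeat one reference reaction on each plate.

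DMSO may dissolve the precipitate or loosen the adhesive, so check linearity and leakage at 30% first. If either fails, use capped tubes, quench well-mixed 25 µL samples into 175 µL DMSO and read near 500 nm, checking that the color dissolves and holds.

Report the early slope and 24-hour product as percentages of each enzyme's own 0% DMSO values. Confirm key yields by measuring alanine by HPLC. If a curve flattens early, add fresh enzyme after the last reading: renewed color formation points to inactivation.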